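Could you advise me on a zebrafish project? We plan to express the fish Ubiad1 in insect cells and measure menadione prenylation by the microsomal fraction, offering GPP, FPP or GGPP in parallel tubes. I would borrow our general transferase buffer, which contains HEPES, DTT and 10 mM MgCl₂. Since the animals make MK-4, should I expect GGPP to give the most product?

Most people would run all three donors in that buffer and take the largest yield as the natural preference. However, the buffer could help pick the winner. With human UBIAD1 in insect-cell microsomes, added magnesium lowers product from 100 nM GGPP while raising it from GPP and FPP.

For the fish protein, that is a risk to check, so don't count on GGPP coming first. Even the human results vary between labs, and enzyme purified from yeast and given 10 µM GGPP is stimulated by magnesium and favours a lower pH.

Make your buffer without MgCl₂, then give each donor its own series at 0, 0.1, 1, 10 and 30 mM. If yields move, try NaCl at equal ionic strength, where a similar shift shows the effect isn't specific to magnesium. Also test pH 7.0 against 8.5.

Present one ranking in a common buffer and another at the individual optima, with magnesium stated. Then keep the supplement for the donors it helps, and drop it for any it suppresses.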